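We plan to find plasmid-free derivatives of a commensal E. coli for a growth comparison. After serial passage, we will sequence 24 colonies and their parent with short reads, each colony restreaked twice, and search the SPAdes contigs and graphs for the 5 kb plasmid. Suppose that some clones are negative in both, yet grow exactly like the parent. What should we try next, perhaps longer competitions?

Best answer. Many people would blame mixed colonies, but two restreaks make that unlikely. I'd look at how both of your negatives pass through the same assembly. Checks with a common dependency tend to fail together, so the second adds little. In herpes simplex research, inhibiting and deleting the viral polymerase both prevent a rise in host transfer RNA, falsely implying that it needs genome replication, possibly because both also reduce viral RNA.

Your two searches are similarly linked, and your "cured" clones might still be carriers. You would then call the plasmid cost-free after comparing carriers with a carrier.

SPAdes can erase a plasmid from contigs and graph despite having the reads to reconstruct it, and recovering it in the parent doesn't exclude this. Before extending any competitions, map each clone's trimmed reads to the plasmid alongside its own assembly. Retention should give almost full coverage, with a plasmid-to-chromosome depth ratio like the parent's. Settle faint signals by PCR on the sequenced extract, and proceed only with clones whose adequately deep reads lack plasmid-specific coverage.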